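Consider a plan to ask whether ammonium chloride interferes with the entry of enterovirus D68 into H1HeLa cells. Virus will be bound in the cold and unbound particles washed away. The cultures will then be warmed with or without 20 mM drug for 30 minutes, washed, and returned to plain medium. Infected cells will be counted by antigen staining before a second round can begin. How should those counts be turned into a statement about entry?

Have the drug in the warming medium, so that exposure begins as entry does. The analysis follows from how the counts arise.

Cold holds bound virus at the surface, and warming releases it to enter together. The fraction of cells later stained reflects binding, entry and subsequent antigen production. Both groups bind virus without drug and grow on without drug, so the designed difference is the first 30 minutes. With matched washes, calculate:

Relative infection = fraction stained after drug ÷ fraction stained without drug.

A ratio clearly below one indicates sensitivity during the entry period, while a ratio near one indicates no detectable effect of that pulse.

An extra addition time is needed when normal yield under continuous treatment is used to clear the whole cycle. In this virus and cell line, 20 mM left on from the end of adsorption gives normal final yield, although first adding it at three hours sharply lowers titer and reduces viral RNA. Here, however, the drug first arrives at the very step in question, and no claim concerns later stages. Run the pulse as planned and report the ratio.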